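Killer yeast assays are meant to reveal which yeasts respond to a toxin. I've been reading that clearing, death staining and colony counts can all miss a responder whose cells merely elongate. Each readout depends on growth stopping or cells dying, so they fail as a group.

Ancestral protein reconstruction has a comparable trap. With few descendants sampled, separate gains of a mutation can merge into one early event, and rebuilding from the same sequences preserves the mistake. My note on both is that agreement counts only when the tests could have failed separately.

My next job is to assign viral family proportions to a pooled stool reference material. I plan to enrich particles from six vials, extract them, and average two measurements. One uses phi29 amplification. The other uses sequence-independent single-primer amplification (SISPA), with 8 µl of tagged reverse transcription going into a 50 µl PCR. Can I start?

My two measurements both sample whatever accepts a random primer, rather as those reconstructions draw on one set of descendants. Phi29 favours single-stranded circles like Microviridae. Reverse transcriptase copies DNA too, probably mostly the open strands, and my transfer carries tagged primer that could finish the job. Averaging might fix an inflated value on the label, and users with accurate methods would seem to fail.

I can't start yet. SISPA run this way recovers single-stranded viruses without separate second-strand synthesis, and can give as many Microviridae as phi29, so it provides no independent check. The evidence is thin and other labs' results are mixed. I'll first put known single- and double-stranded spike-ins through both workflows, then check the proposed proportions by qPCR on unamplified extract before assigning any values.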